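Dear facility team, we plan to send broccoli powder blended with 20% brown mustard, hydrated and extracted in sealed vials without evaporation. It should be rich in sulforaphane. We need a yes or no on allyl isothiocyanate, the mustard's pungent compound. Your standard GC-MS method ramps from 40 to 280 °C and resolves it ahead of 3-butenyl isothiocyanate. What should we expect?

Losing so volatile a compound would be the usual concern, but your sealed extraction without evaporation takes care of that.

The mixture will also be heated during analysis, which can generate molecules that were never in the vial. Sulforaphane does this in a hot column, shedding 3-butenyl isothiocyanate as a broad hump before its own peak. When clients want sulforaphane measured, we hold the oven at 150 °C until it elutes.

That breakdown may well occur in your run, but to mislead you it would have to create or obscure your target. Product formed partway down the column cannot emerge earlier than the same compound injected at the start, and allyl isothiocyanate comes out earlier still. Expect a clear early peak from the mustard. We will use the standard ramp and identify it by retention time and spectrum as usual.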